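When does a precise experiment stop being precise? Microbiologists test whether two RNAs pair by mutating one and making a matching repair in the other. If the mutated bases contact two places, a single repair can leave the system broken, and the pairing is wrongly rejected.

Immunologists deplete the protein Sec22b to interrupt one delivery route inside cells. A separate set of compartments can almost disappear as well, perhaps through misrouting. Both help cells display antigens, so the chosen route may look more important than it is.

In each case, the intervention reaches further than its label suggests.

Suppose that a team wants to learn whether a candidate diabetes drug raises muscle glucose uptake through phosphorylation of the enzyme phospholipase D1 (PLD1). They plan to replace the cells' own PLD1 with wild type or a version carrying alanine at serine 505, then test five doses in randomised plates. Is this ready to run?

Nothing in the plan checks what the altered component can still do. Without that check, an unintended defect reads as the intended one. The phosphate is the team's chosen target, like the delivery route, while the enzyme's everyday activity could be the unnoticed casualty, like the second RNA contact. A drug that merely needs working PLD1 would then appear to act through serine 505.

The construct should change first. Alanine at this position reportedly leaves PLD1 inactive, although the evidence is sparse and unexplained. Glutamine blocks phosphorylation while preserving resting activity, making S505Q the informative mutant. Before dosing, the team should confirm wild-type activity at equal expression, after subtracting empty-vector background. At a site nobody has tested, they should make both substitutions and pick by measured resting activity.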